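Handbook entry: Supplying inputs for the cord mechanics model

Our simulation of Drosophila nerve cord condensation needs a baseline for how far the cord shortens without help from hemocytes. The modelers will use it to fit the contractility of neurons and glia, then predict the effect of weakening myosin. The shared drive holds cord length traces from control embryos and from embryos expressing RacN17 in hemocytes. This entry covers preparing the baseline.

1. Leave the RacN17 traces out of the fit. Hemocytes confined to the head keep secreting collagen IV, and shortening nearly stops amid gut herniation and cord distortion. The model would mistake this extra harm for weak neural contractility. Too few embryos have been compared to justify rescaling.

2. Collect serpent mutants that form no hemocytes, because absent cells cannot misplace collagen. Include a GAL4-independent cord label and a marked homolog to distinguish siblings.

3. Stain whole embryos at stages 13–14 and later, since inspecting only the cord misses cells in the head. Check collagen distribution where possible. Survivors probably inflate the baseline.

4. Tally hernias, kinks and breaks throughout imaging, and analyze those embryos apart, because their lengths reflect injury.

5. Record tail position and length every few minutes from stage 15. Match ages, since about three fast hours precede nine slower ones.

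6. Send the modelers S = (initial length − final length)/initial length for both groups, plus the lost fraction, 1 − S(mutant)/S(control). Label it hemocyte dependence, since functions besides collagen supply also disappear.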